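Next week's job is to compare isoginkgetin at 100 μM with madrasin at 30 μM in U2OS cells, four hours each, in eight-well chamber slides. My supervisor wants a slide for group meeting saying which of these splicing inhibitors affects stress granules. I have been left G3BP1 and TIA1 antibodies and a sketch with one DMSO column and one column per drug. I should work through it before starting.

That sketch would mislead me twice. Isoginkgetin would look inert, although it nearly abolishes arsenite-induced granules in these cells. Madrasin would look like an inducer, although its G3BP1/TIA1 puncta aren't canonical stress granules. So every column gets wells with and without 0.25 mM arsenite for the closing half hour. Puncta from drug alone get eIF3b, eIF4B and RPS6 staining, plus separate cycloheximide and ISRIB tests beside arsenite controls. Madrasin's should lack those markers and resist both drugs. I'll present suppression from the stressed wells and name puncta only after weighing those tests.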